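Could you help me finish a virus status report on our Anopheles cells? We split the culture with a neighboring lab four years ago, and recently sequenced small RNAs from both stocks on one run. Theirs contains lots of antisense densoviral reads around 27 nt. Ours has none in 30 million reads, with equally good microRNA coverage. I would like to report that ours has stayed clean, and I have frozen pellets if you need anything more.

Use those pellets for a direct test before reporting. Both stocks could be infected, because densovirus can persist with abundant small RNAs in one stock and essentially none in another. There is too little evidence to say how common that is, and more reads would not settle your case.

1. Prepare random-primed cDNA from each stock's total RNA. Amplify two viral targets and a ribosomal protein transcript alongside positive and negative controls.
2. Compare untreated, DNase-treated and RNase-treated portions. Transcripts give a signal that persists after DNase and needs reverse transcription. Signal remaining after RNase comes from DNA.
3. Map your neighbors' reads by strand and position, separating 18–23 nt from 24–32 nt. If their antisense piRNAs occupy a short region, they may derive from an integrated fragment, so place amplicons outside it and check that they agree.
4. Report infection and small RNA response on separate lines.

Your stock is currently "undetermined; no viral small RNAs detected." It becomes infected with a confirmed positive, or "virus not detected" with a properly controlled negative.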